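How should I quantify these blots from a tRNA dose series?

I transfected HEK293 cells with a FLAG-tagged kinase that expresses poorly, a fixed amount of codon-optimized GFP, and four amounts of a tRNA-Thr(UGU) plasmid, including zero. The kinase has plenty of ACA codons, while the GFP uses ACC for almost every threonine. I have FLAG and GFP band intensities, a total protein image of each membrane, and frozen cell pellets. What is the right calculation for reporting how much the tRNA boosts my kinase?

Best answer:

Divide FLAG by the total protein in each lane, and plot GFP as a second result.

FLAG/GFP is tempting because the decoding table assigns ACC to another tRNA. However, tRNA-Thr(UGU) is scarce in HEK293 cells, and adding it can raise even codon-optimized GFP. The other threonine tRNAs are scarce too, so preferred codons do not guarantee a good supply. A modified wobble uridine may let this tRNA read ACC, though that idea is borrowed from yeast. Whatever GFP gains gets divided out of your answer. If it doubled, you would report half the true fold change.

Here is the full procedure.

1. Rank your cells' tRNAs by measured abundance, since gene copy number predicts it poorly. Count all four threonine codons in both constructs as possibly responsive.
2. Keep to one tRNA per titration, because tRNA genes delivered together may compete for expression.
3. Repeat the doses with GFP but no kinase, which might itself affect GFP. Run unrelated tRNAs to check specificity.
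4. With FLAG signal T and lane total L at dose d, calculate fold change = [T(d)/L(d)] / [T(0)/L(0)]. An endogenous protein can serve as L if it holds steady against total protein.
5. Do the same for GFP. It qualifies as a normalizer only if its curve is flat. Otherwise, FLAG/GFP just tells you how one responds relative to the other.
6. Average independent transfections, since L does not correct for delivery. Measure plasmid uptake if you suspect it changes with dose.
7. From your pellets, measure both mRNAs against an endogenous reference and calculate protein per mRNA. Polysome profiles can support an effect on translation. If you add a recoded kinase, compare response sizes, because it may rise too.

The evidence for this effect covers one tRNA in one cell line. That happens to be your combination, so expect GFP to climb, but measure how far.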